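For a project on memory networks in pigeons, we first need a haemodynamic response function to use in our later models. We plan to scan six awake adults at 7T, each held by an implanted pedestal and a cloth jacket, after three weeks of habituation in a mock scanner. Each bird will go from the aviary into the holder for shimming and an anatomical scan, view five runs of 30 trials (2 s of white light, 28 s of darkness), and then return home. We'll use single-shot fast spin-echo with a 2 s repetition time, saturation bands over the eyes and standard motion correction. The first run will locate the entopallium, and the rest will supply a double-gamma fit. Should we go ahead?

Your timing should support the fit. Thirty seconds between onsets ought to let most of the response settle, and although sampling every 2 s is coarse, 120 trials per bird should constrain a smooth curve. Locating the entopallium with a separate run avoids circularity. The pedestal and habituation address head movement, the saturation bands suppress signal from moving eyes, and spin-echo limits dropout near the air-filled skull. That leaves the bird itself. What reason does it have to stay awake for 75 minutes, wrapped up in a familiar dark place where the flashes mean nothing? If it dozed from shimming onwards, every run could be weak without any telltale decline.

Reasoning only raises that possibility. It took experiments, so far limited, to suggest that habituated birds do tend to shut their eyes and doze, and that drinking barely moves a head fixed by a pedestal. How much signal sleep costs is not established.

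I would add a reward before going ahead. With ethical approval, withhold water overnight, offer about 0.2 ml at the beak tip for 1 s during each light, and restore free access afterwards. Leave the lower jaw free and confirm in the mock scanner that each bird drinks. Log jaw movements during scanning, so that a pause alerts you to sleep or satiety. Then fit the curve as planned, describing it as the response to light plus water.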